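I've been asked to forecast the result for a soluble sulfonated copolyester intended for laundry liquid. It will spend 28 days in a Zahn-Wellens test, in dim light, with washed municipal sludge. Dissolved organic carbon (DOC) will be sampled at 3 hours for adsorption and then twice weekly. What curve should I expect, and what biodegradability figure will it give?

The figure will come from a pooled signal, and any second source feeding such a signal gets credited to the first. I remember this from cysteine assays: a capping reagent collects free cysteine but also draws it out of a reversible complex, so the "free" value reads high.

Here digestion and sticking to surfaces both lower DOC. I can't predict how far it will fall, but I might see a handsome, gradual decline that greatly overstates biodegradation.

Full recovery at 3 hours wouldn't reassure me, because most breakdown products won't exist yet, and they can probably sorb later. On limited evidence, this kind of polyester can lose most of its DOC while only about a third is biodegraded.

I'll propose following oxygen uptake and DOC together in sealed, CO₂-trapped bottles, with 40 mg/L test carbon and 120 mg/L sludge solids. If the polymer really degrades, near-complete removal should come with blank-corrected uptake around 80% of theoretical demand, since some carbon becomes biomass. If uptake stays below 60%, I won't call it a pass.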